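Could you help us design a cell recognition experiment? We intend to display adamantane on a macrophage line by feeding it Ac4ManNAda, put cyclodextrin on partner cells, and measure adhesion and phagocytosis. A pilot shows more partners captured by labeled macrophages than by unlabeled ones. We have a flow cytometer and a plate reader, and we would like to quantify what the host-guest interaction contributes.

Your pilot probably combines binding with activation caused by the label. In RAW 264.7 cells, 400 µM Ac4ManNAda for 48 hours is enough to raise CD11b and give roughly LPS-level CD86 and F-actin, with cyclodextrin absent. Steps 2 and 4 matter most.

1. Set the exposure by tracking label and cell growth together. You may need 48 hours to see labeling. An MTT loss of about a third can reflect reduced proliferation, so use matched cell numbers and death stains before calling it toxic.

2. Take the reagent apart, leaving cyclodextrin out. Alongside vehicle and Ac4ManNAda, run amantadine and adamantanecarboxylic acid at up to 800 µM. Include poorly absorbed ManNAc at five times the reagent dose, Ac4ManNAc at the same dose as the reagent, and 100 ng/mL LPS for 24 hours. Report CD11b, CD80, CD86 and CD206 as treated/vehicle fluorescence. Soluble adamantanes should partly recreate the activation, and ManNAc should leave the cells unchanged. A response confined to adamantane compounds implicates the tag.

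3. Describe the state before naming it M1. Expect the label to produce no nitric oxide in a Griess assay. Measure F-actin with phalloidin on the cytometer, because cell shape can hide the increase. Subsequent LPS should boost both measurements. Include brief and prolonged exposures, as glucose uptake is elevated after two days but not one hour.

4. Offer a single labeled batch three partners: unmodified, cyclodextrin-bearing, and cyclodextrin-bearing after an amantadine block. Calculate recognition as cyclodextrin-bearing capture minus unmodified capture. Blocking should cancel much of that gap, but some may remain because the blocker can dissociate.

5. Calculate activation using unmodified partners only, as capture by labeled macrophages minus capture by unlabeled ones. A dose-dependent gain after pretreating macrophages with free amantadine would support this reading.

Support for these expectations is limited to one line with little replication, and the mechanism is unresolved. Acetylation and endotoxin have not been excluded, so test both. The marker sizes apply to permeabilized cells and may differ with surface staining. Establish the pattern afresh for any other cell type or tag.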